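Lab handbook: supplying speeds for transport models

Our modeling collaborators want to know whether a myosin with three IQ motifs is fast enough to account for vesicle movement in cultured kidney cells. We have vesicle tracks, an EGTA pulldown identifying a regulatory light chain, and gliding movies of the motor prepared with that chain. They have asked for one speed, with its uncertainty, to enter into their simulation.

A speed taken straight from these movies could be severalfold too low and wrongly exclude this motor. Pulldown washes retain the tightest chain, while calmodulin can vanish despite filling most of the functional neck in EGTA.

1. Repeat the pulldown with 1 mM calcium and with 1 mM EGTA, including IQ-free controls, to expose missed partners.
2. Remake the motor with both chains, whatever the outcome, adding calmodulin throughout purification to limit vacancies.
3. Measure gliding in EGTA across 0–10 µM calmodulin. Fit v = v0 + (vmax − v0)C/(EC50 + C), with C the supplement concentration and v0 the starting speed, to estimate the plateau.
4. Titrate regulatory chain with and without calmodulin, since excess can depress that plateau. If it does, rely on coexpression for that chain.
5. Send vmax with its uncertainty across preparations, because the model needs an assembled motor. If occupancy is complete and additions change nothing, send the unsupplemented speed.
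6. State the chains and buffer used, since maximal gliding does not prove what the motor carries in kidney cells.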